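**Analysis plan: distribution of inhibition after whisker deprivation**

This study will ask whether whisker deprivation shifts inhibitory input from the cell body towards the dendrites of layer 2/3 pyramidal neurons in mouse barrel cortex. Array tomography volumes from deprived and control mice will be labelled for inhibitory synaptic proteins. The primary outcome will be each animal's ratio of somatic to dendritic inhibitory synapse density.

**Synapse definition.** Gephyrin will not be required. It is undetectable at roughly a fifth to a third of somatic inhibitory synapses, including parvalbumin (PV) synapses, but at only about 10–15% of dendritic ones. Requiring it would depress the ratio, and any change in its detectability could resemble redistribution.

In both compartments, a synapse will need GAD, VGAT and synapsin together on at least two consecutive 70 nm sections, with adjacent GABA-A receptor α1 on at least one. This working rule has not been benchmarked against others and omits synapses lacking detectable α1. PV and gephyrin will be recorded afterwards.

**Local check.** Because laboratories disagree in their findings, we will measure the shortfall ourselves. In three mice per group, an observer blind to gephyrin will select about 100 PV/VGAT contacts each, with α1 facing the soma. Gephyrin will then be scored in all planes, with nearby dendrites as staining controls and shifted channels for chance overlap.

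**Decision.** We will judge redistribution from the receptor-defined ratios and report gephyrin-positive fractions as a separate outcome.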